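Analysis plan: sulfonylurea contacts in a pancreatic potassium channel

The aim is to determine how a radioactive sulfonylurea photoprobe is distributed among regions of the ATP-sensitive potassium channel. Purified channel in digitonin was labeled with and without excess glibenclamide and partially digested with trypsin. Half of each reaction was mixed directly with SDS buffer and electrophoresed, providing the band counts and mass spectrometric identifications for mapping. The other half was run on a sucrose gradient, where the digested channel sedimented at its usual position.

Shares will be calculated directly from the gel lanes. Fragments shed in detergent can bias a map built from a gradient peak, even one that sediments normally. Our counts come from unfractionated digest, which contains attached and detached pieces alike, so no shedding correction applies. For each channel fragment, we will subtract counts with glibenclamide from counts without it at equal loading, then divide by the summed differences. We will check that sum against undigested channel and group precursors with their products. Shares will describe crosslinking, without implying affinity or site number.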